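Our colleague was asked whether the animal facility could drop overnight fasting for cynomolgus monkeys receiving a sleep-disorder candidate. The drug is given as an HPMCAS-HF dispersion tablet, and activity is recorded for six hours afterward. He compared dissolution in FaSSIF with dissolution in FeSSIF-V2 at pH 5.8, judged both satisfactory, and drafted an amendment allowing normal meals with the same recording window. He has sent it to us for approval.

The amendment is premature, because the fed condition was tested only near its most forgiving pH. These monkeys' intestines reportedly range from about pH 5 to 6 after eating. In the lower half, the polymer may remain undissolved while the drug crystallizes within it. Absorption could peak long after recording ends, making an active compound look ineffective.

He should compare pH 5.0, 5.5, 5.8 and 6.0 in otherwise matching FeSSIF-V2, retaining FaSSIF and adding a crystalline control. Each triplicate run should last five hours at 75 rpm and contain at least double the medium's measured crystalline solubility. Some tablets should separately receive gastric pretreatment, and the sediments should be checked for crystals.

If the dispersion gets no higher than about crystalline solubility at 5.0–5.5 while the control behaves alike throughout, fasting should stay for now, all the more if crystals appear. Supersaturation everywhere would favor his proposal. Because this warning sign has had little validation, a 48-hour fed/fasted crossover with the control, including samples between 8 and 24 hours, should settle the matter.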